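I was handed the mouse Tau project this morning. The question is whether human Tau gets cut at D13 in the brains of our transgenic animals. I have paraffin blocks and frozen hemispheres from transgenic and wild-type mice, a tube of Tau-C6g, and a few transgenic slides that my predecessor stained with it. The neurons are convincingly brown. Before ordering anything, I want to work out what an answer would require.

Brown deposit forms wherever the antibody binds, and in paraffin sections Tau-C6g binds even wild-type brain, where its epitope is missing. These slides therefore cannot tell me that Tau was cut. I need size information and a known product, so I will digest recombinant human Tau with Caspase-6 and immunoblot it beside denatured brain lysates. I am looking for a Tau-sized band that neither wild-type lysate nor intact recombinant Tau gives. If none appears, I will write "inconclusive", since recognizing my standard does not guarantee recognizing cleaved Tau from brain.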